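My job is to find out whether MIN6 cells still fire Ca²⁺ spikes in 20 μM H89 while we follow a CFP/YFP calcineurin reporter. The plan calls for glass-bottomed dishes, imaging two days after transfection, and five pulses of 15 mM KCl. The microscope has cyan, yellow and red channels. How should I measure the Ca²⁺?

The free channel suggests RCaMP. But I would be choosing a sensor by colour, then asking it whether something exists after a treatment that may make it smaller. Anything that drops beneath a sensor's working range looks just like something that has stopped.

Early RCaMPs are half occupied near 1 μM, so a rise from 50 to 150 nM would cover only about 2% of their range. That is probably why RCaMP can go flat under H89 in these cells while spikes continue. I could end up claiming that calcineurin switches on without Ca²⁺.

So I'll prepare two sets of dishes. One gets the calcineurin reporter with RCaMP. The other gets RCaMP with YC-Nano50, whose Kd is about 50 nM, and no reporter, since both use CFP and YFP. Each set gets identical pulses with and without H89, added before the first pulse and restored at every washout. Once both indicators follow every drug-free pulse, I'll score spikes from YC-Nano50's yellow/cyan ratio against buffer-only exchanges. If it alone responds under H89, I'll report that spikes persist, as measured in parallel cells.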